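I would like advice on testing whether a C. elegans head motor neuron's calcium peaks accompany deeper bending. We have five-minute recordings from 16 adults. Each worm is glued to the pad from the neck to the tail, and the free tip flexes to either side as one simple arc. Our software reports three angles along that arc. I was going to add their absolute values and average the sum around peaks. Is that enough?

The glue leaves only one arc free to move. Summed bending misleads in freely crawling worms because a travelling body wave and turning can change in opposite directions. Your preparation has just one shape varying in depth, so that cancellation cannot occur.

Go ahead with your sum. Align it to calcium peaks, subtract the pre-peak baseline, and obtain one mean change per worm. Test those changes across animals against time-shifted traces, and check for motion artifacts with a calcium-insensitive fluorophore. Report the outcome as head flexion under restraint.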